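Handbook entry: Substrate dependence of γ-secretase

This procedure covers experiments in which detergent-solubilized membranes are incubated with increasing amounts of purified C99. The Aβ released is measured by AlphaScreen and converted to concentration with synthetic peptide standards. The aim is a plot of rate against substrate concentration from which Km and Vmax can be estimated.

1. Start reactions immediately after purifying C99. Frozen aliquots, especially after a week at −80°C, can retain strong activity at saturation while low-substrate signals scatter, lag or step.
2. Serially dilute actual low-substrate reactions, confirming that concentration multiplied by dilution factor stays constant. Aggregates probably cause the artifact, and synthetic standards miss it.
3. If no dilution range passes, purify again, because replication cannot remove bias.
4. Apply this check to frozen stock of any age. The evidence comes from one laboratory and establishes no safe storage period.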